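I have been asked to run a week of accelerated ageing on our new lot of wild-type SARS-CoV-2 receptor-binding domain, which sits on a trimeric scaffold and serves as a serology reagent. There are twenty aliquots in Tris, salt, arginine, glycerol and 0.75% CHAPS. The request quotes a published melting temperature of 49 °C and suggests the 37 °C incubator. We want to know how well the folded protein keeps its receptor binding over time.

My first question is which buffer that 49 °C belongs to. It is a detergent-free value. In 0.75% CHAPS this construct melts near 37 °C, so the suggested incubator would leave about half of it unfolded from the start. Even a mild detergent can favour unfolding, probably by binding exposed hydrophobic surfaces.

I should check this on our lot. Differences in pH or salt could contribute to the 12 °C gap, and results for other proteins are mixed, with detergents moving the melting temperature (Tm) either way.

I will record tryptophan fluorescence from 20 to 95 °C in the final formulation and in a matched control without CHAPS. On a plot of barycentric mean wavelength, the steepest point of the first transition gives Tm. I will also mark where the curve leaves its baseline.

The hold should start 10–12 °C below Tm and must sit under that onset. Assuming two states, the unfolded fraction is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), with temperatures in kelvin and R = 8.314 J/mol/K. An illustrative unfolding enthalpy ΔH of 300,000 J/mol gives 13% at 5 °C below Tm and 2% at 10 °C below, so trimming a few degrees will not do.

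If the fluorimeter is unavailable, I will use 25 °C. Switching to a stabilised version would hardly rescue the original plan, since those melt near 43 °C in CHAPS.

I will pull aliquots on days 0, 1, 3 and 7 and compare receptor binding with a reference kept at −70 °C. An early fall would suggest that I am still too warm. Steady binding cannot prove the protein stayed folded, because it may refold on cooling, and a lack of aggregates cannot either, because they can lag binding loss by weeks.

For now, I am booking the 25 °C incubator.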